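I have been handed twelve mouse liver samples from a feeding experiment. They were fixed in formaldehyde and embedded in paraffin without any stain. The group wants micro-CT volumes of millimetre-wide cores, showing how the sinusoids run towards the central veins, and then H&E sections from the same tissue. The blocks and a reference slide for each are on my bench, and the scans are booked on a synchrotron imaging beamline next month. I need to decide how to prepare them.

Keep the samples in paraffin and scan them as planned. I will punch the cores, mount them rigidly, reconstruct with phase retrieval and cut sections afterwards.

Liver in wax gives me pause when it is going into a laboratory scanner. Protein and wax differ only modestly in density, and those instruments have limited flux and coherence to reveal the difference. There I would try narrow cores, long scans, drift correction and phase retrieval, then freeze-dry fixed tissue if the sinusoids stayed faint, embedding it for histology after imaging.

Our booking is at a synchrotron, however, where the bright, coherent beam makes weak boundaries much easier to see. My reason for replacing wax with air is absent. Drying would add handling and could leave each piece at about 30% of its volume.

Experience with paraffin varies between facilities, so I will still inspect the first reconstruction for traceable sinusoids and later compare it with H&E from that core. Today I only need to ask the beamline staff which mounts they use.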